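Searching stool DNA for a pathway's genes is supposed to reveal whether gut bacteria can convert bile acids. In short bowel syndrome, several of those genes turn up even when the products are nearly absent, probably because other bacteria carry close relatives of them. Measuring the bile acids provides an independent check.

Mouse geneticists have their own version. The OX40-Cre strain is used to remove genes from certain T cells, but removes them from epidermis and hair follicles as well. Unless someone examines the skin itself, T cells can take the blame for a disorder that began there.

In each case, a badge of identity is worn more widely than its users suppose, and it takes another kind of evidence to see who is wearing it.

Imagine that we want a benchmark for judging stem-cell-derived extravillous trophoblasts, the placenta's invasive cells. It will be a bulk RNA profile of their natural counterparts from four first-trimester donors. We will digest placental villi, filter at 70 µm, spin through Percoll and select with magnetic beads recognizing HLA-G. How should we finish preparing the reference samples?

Admission to this benchmark depends on one badge, so anything else admitted will help define the standard. The counterpart of the unrelated bacteria and the epidermis is the syncytiotrophoblast, a hormone-producing sheet that coats the villi. With its RNA in the reference, perfectly good cultured cells could appear deficient in hormone expression.

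Fragments of that sheet do travel through the filter, gradient and magnetic selection. They are faintly HLA-G-positive, which is probably part of the reason, although physical trapping has not been excluded.

The independent evidence here comes from a microscope. Keep the selected material on ice and stain a little with Hoechst to show nuclei. Look for bodies about 25–80 µm across with 5–15 nuclei, and separate them from the smaller, single-nucleus cells with a micropipette before lysis. Do this for every donor, and keep some fragments for comparison. A clean reference should express HLA-G and MMP2 strongly, and the CGB hormone genes far more weakly than the fragments do.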